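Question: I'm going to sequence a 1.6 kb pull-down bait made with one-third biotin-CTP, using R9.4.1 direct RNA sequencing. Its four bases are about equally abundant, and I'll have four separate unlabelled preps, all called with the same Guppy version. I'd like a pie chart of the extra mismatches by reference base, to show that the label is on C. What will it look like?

Best answer: Skewed composition is the obvious objection to a pie chart, but your bases are evenly represented. They are not evenly readable, though, and each is measured together with its neighbours. That combination can let trouble at one spot register at a more vulnerable spot close by.

In your setup the vulnerable spots are uridines. Expect U to get the largest slice, probably because a labelled C upsets borderline U calls within the pore's roughly five-base window. Anyone seeing the chart would think you had used biotin-UTP.

Modified C can put most of its added errors on U while still dominating the most strongly affected positions, so plot those. From each position's error rate, subtract its average in the unlabelled preps, and drop sites with too little coverage for the controls to agree. Then draw three pies showing base composition: the top 80 sites, the bottom 80 and the entire bait. Your evidence would be a C slice that is clearly largest in the first.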